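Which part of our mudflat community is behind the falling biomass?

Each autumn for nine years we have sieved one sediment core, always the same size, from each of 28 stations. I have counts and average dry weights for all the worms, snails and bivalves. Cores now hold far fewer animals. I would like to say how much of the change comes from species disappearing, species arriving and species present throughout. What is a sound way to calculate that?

**Best answer:** Two cores from identical communities would still have different species lists, so you need a reference with no time in it. Reshuffling animals between years won't provide one, because keeping each year's total builds your decline into the reference.

Make it inside each core:

1. Pick k of its N animals without replacement, with k drawn from Poisson(N/2) and 0 < k < N. Call these A and the remainder B.
2. Compare the halves in both directions. Loss is minus the weight of species unique to the first, gain is the weight of those unique to the second, and shared species account for the remaining change. This is lag zero.
3. Compare A with A and B with B across years. Whole cores miss fewer species and would not match your reference.
4. Model each component against lag, zero included, with station, start year and end year as random effects. Summarise 1,000 fits to random subsets in which no core recurs.

Report departures from lag zero per half-core. Patchy animals can make halves understate the noise, so take some duplicate cores next autumn to check.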